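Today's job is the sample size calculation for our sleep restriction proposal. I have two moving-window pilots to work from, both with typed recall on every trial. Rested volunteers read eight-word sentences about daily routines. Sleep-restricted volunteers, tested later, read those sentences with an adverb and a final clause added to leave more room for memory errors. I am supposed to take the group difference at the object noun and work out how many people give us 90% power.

Before calculating anything, I have to ask what that difference measures. Sleep and sentence length changed together. Longer sentences can make identical words roughly 25% quicker to read, including words before the addition, even though there is more to remember. If tiredness really slowed people by 10%, I could see 1.10 × 0.75 ≈ 0.83 and build the proposal around tired people rushing.

Keeping only the shared nouns will not rescue this. Neither will a length covariate, since length coincides perfectly with group. Residualizing within each volunteer would erase the group difference altogether.

So I will do the following.

1. I will settle on the extended items and run a fresh pilot, randomizing sleep condition while keeping trial counts, fillers and questions identical.
2. I will fit log(RT) ~ sleep * trial + (1 | participant) + (1 | item), with supported random slopes.
3. I will simulate power from those variances and the smallest sleep effect worth detecting.

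I cannot simply divide the old times by 0.75, because that figure is too uncertain for our materials.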